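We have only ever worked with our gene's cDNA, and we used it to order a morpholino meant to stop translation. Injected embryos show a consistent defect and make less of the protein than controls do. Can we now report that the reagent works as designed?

Protein falls when either translation or splicing fails, and your morpholino can meet the RNA before its introns are removed. A target spanning an exon junction can cause intron retention with only about 12 consecutive bases paired, although the evidence is sparse. A target inside an internal exon can cause skipping, even at the start codon. Map yours onto genomic DNA, then run RT-PCR from flanking exons at your working dose. Use DNase-treated RNA, control-injected siblings and reactions lacking reverse transcriptase. Look for both longer and shorter products, and sequence them.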